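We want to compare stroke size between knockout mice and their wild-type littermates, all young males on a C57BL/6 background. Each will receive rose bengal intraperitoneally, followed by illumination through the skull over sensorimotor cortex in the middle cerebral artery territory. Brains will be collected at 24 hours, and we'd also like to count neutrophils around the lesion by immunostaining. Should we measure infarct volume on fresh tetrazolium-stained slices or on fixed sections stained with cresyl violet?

Use cresyl violet. Both stains show the infarct at 24 hours, but thin fixed sections sample a small lesion more finely and leave neighboring sections for your neutrophil counts.

Before trusting total volume in a mouse stroke experiment, I ask whether the surgery could add a second infarct. In filament occlusion, closing the common carotid even temporarily can infarct the posterior cerebral artery territory and roughly double the lesion. Results differ between labs, so filament users should check their own hippocampal and thalamic sections. Your lesion is made with light, with no carotid closure and no filament, so the ordinary workflow applies.

1. Code the mice so that the operator and the reader do not know their genotypes, and mix the genotypes across each operating day.
2. Keep the dye dose per gram, the delay before illumination, and the light's intensity, position, diameter and duration constant. Maintain body temperature and provide your approved analgesia.
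3. At 24 hours, perfuse under terminal anesthesia, fix the brains and cryoprotect them in sucrose.
4. Cut coronal sections through the entire lesion, starting in front of it and finishing behind it. Collect them in parallel series at a fixed interval.
5. Stain one series with cresyl violet, and reserve another for immunostaining.
6. On each section, measure the opposite hemisphere and the surviving tissue in the injured hemisphere. Subtract the second area from the first to obtain an infarct area corrected for swelling.
7. Add those areas and multiply by the distance between measured sections.
8. Compare genotypes with one volume per mouse, and report the difference with its confidence interval, along with any deaths or exclusions.

Leave your stroke procedure as planned, and process every brain as fixed sections.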